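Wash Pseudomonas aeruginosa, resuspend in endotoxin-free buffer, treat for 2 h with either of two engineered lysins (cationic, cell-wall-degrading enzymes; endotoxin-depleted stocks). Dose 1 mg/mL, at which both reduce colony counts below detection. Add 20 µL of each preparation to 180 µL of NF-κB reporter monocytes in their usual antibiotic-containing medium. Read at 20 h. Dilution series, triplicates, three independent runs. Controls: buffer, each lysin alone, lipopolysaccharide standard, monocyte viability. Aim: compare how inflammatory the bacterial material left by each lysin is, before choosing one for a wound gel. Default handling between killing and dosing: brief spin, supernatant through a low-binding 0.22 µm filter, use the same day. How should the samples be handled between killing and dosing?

The comparison I want is between everything inflammatory that each lysin leaves behind, since nothing in a wound will clarify that material before immune cells meet it. So what would the spin and filter accomplish?

Their main benefit is removing survivors that could grow during the 20 h incubation. But both treatments reduce counts below detection, and the samples go into antibiotic-containing medium. Even allowing for imperfect activity against Pseudomonas, I have little inoculum to worry about, and substantial outgrowth should show as turbidity or lost monocyte viability.

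What else would they remove? The spin pellets dead cells and large wall fragments, and the filter catches much of the remaining debris. Low-binding membrane limits adsorption, but still excludes by size. That matters because equal killing does not imply equal disintegration. One lysin might shatter cells, while the other leaves largely intact corpses with their lipopolysaccharide and lipoproteins attached. Cationic proteins can also aggregate negatively charged debris. Monocytes can respond to these particles, including by engulfing them, so a lysin could look cleaner simply because I discarded its inflammatory products. I don't know whether these two differ that way, but it could reverse the ranking, and none of the listed controls would reveal it.

Would keeping everything make the assay uninterpretable? Lysin carries over at up to 100 µg/mL, but the lysin-only and viability controls address direct stimulation and toxicity. Any masking of endotoxin by bound lysin is part of what that treatment leaves behind. Whole material might saturate the reporter, which the dilution series should expose. Particles will settle, though, so uneven pipetting is a real risk that needs handling.

I'll drop both the spin and the filter and dose the whole treated suspension on the same day, resuspending each preparation in the same way immediately before every dilution and every 20 µL transfer.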